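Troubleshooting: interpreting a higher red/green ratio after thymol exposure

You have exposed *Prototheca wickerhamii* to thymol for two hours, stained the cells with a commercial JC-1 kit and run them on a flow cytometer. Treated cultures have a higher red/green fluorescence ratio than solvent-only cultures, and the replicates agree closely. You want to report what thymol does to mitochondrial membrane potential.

Do not report hyperpolarization yet. In this species, the depolarizing uncoupler CCCP can also raise the ratio. The evidence is limited to one strain and protocol, and the cause is unknown, so test your own cells.

Stain solvent, thymol and CCCP samples together, ideally at several CCCP concentrations. Include unstained treated cells for background. Calculate R = red/green after background correction, then F = R(sample)/R(solvent) for each replicate. Inspect each channel too, and read CCCP first.

- If its F is clearly below 1, the usual reading is provisionally supported. Confirm the direction with another potential-sensitive probe that passes its own uncoupler control.
- If its F is near or above 1, report a possible mitochondrial perturbation of unknown direction. Do not invert the scale, because the dye may not be tracking potential.
- If you cannot run CCCP, give the ratio and state that the assay was unvalidated and has behaved paradoxically in this species.

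Also check propidium iodide uptake at the same dose and time, since permeabilization could itself change staining.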